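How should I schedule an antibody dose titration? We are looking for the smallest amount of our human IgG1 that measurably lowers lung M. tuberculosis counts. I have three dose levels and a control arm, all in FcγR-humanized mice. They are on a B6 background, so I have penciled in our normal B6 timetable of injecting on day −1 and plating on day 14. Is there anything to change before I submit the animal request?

**Best answer:** Plate at about day 21, and repeat each arm's dose on day 10 to cover the longer interval. Despite the B6 background, these mice can have lower lung counts than wild types at two weeks without treatment, reaching similar levels around week four. That can squeeze the range your titration needs, making useful doses look inactive or identical. Three weeks also keeps you ahead of anti-human IgG, which tends to rise after four or five. The evidence comes from a single lab, so check that your controls sit far enough above the detection limit to separate the doses.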